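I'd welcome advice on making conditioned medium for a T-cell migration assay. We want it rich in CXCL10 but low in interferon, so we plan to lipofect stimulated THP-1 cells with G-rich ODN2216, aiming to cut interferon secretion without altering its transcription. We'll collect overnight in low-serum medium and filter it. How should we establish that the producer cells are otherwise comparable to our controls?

You will be selecting a treatment for its ability to preserve one output, which makes that output a poor guide to everything else. Cells can stop making most proteins while continuing to make a favoured few. If you took plentiful CXCL10 as proof of comparability, you might credit a change in migration to missing interferon when many other proteins were missing too, and dying cells had added their contents.

That is a real prospect here. In THP-1 cells, transfected G-rich DNA can suppress interferon as part of a global translational shutdown, and CXCL10 escapes it by a mechanism that remains unknown.

Test the producers before making a large batch. Alongside untreated cells, prepare stimulated cultures with either ODN2216 or the same mass of a variant with thymines for its terminal guanines. Measure viability, and at eight hours add 100 µg/ml cycloheximide to spare cultures for 10–50% sucrose gradients. Read overall polysome content at 254 nm, then locate IFNB1 and CXCL10 by RT-qPCR in fractions spiked with equal foreign RNA. If polysomes collapse while CXCL10 moves heavier, reject this route to your medium, however good its CXCL10 yield.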